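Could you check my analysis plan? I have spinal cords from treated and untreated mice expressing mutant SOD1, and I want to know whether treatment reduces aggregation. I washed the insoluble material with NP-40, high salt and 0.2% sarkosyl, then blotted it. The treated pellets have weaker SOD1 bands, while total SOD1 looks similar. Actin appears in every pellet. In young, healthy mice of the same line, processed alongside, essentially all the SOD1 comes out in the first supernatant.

Your existing pellets are suitable for this comparison. Mild washes become misleading when the target normally binds a large assembly such as F-actin. Working protein then sediments with its partner, and losing that pool can hide a rise in aggregates. Your young mice show that SOD1 has no appreciable pool of that kind, since it is extracted even though actin stays behind.

1. Load pellets from equal amounts of starting protein, with both groups represented on each gel.
2. Use a dilution series to confirm that the bands fall within the linear range.
3. Quantify blind to treatment, and divide each pellet signal by that animal's total SOD1, correcting for the proportions loaded.
4. Compare these fractions between groups, with the mouse as the replicate, and give a confidence interval for the difference.

If the decrease holds, report less detergent-insoluble SOD1, consistent with reduced aggregation. There is no reason here to wash until the actin disappears, and doing so could cost you some real aggregates.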